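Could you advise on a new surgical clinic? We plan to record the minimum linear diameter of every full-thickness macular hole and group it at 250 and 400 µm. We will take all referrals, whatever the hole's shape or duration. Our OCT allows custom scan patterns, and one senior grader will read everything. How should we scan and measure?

Disagreement between graders is what people usually fear, but you will have only one.

Think instead about describing an irregular opening with a single slice. If the slice's direction is chosen beforehand, it finds the full width only by luck, and every miss errs on the small side.

Your unselected holes will often be oval, and the widest meridian lies away from horizontal in roughly three quarters of readings. A standard horizontal raster would read about 13% low, so some large holes would be listed as medium, however skilled your grader.

The diameter you want is the narrowest gap within the widest meridian, so search over direction first. Acquire about 24 radial sections, manually centered on the hole, with a fixation target for the other eye. Reject decentered scans. In the 1:1 µm display, choose the section where the hole is widest, then measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. Group on that value without adjustment.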